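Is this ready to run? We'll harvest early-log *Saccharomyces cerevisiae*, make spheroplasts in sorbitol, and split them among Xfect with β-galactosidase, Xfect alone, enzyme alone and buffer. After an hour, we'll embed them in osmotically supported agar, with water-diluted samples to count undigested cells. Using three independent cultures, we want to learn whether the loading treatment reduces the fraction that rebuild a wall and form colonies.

Removing a barrier just before adding a large cargo always makes me ask whether the removal is needed. If it's done purely to improve entry, it may buy only fragility. That's so with Xfect, which somehow gets β-galactosidase into intact yeast about as well as into spheroplasts.

But that argues for keeping the wall only when uptake is the reason for removing it. You're measuring wall regeneration. Intact cells might load perfectly well, yet they would have nothing to rebuild, so their uptake can't change your answer. Splitting each preparation also gives all four treatments the same digestion history. Make the spheroplasts and run it as written.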